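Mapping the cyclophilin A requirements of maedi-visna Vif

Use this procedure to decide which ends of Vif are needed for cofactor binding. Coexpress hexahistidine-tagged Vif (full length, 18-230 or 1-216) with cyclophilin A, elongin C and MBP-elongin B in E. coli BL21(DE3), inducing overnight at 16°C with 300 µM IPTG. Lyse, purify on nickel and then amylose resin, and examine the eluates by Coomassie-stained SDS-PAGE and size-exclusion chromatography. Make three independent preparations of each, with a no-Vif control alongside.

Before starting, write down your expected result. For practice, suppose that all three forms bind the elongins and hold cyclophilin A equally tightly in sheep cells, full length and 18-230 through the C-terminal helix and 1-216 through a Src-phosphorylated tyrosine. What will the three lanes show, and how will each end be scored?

Let's work out what each construct needs to carry cyclophilin A through two columns. Nickel selects the tagged Vif, and amylose selects MBP-elongin B. All three forms bind the elongins, so all three should be recovered. Cyclophilin A has neither tag and appears only if it remains bound to the complex.

Full length and 18-230 both have the C-terminal helix, which needs no modification and should be able to form in bacteria. The 1-216 form lacks that helix and relies on a tyrosine phosphorylated by Src. However, E. coli has no Src, and its own unrelated tyrosine kinases are very unlikely to modify that site to any useful extent. We would need a substantial fraction phosphorylated to see near-stoichiometric binding by Coomassie, and we expect essentially none. Equal affinity in sheep cells therefore won't carry over.

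Could high expression rescue weak binding to the unmodified protein? It might inside the bacterium, but two rounds of washing and then size exclusion should strip away a weakly held partner.

We therefore expect the full-length and 18-230 lanes to show MBP-elongin B at roughly 55 kDa, Vif in the upper 20s, cyclophilin A at 18 kDa and elongin C near 11–12 kDa, all eluting together on size exclusion. The 1-216 lane should show Vif and both elongins with little or no cyclophilin A, and the no-Vif control should be essentially blank. We would score the N-terminal 17 residues as dispensable, correctly, and the C-terminal 14 as required for cyclophilin A binding. That second score holds for unphosphorylated Vif but is wrong for sheep cells, where 1-216 binds normally, and all three preparations would repeat the error. Before calling that end essential, we should compare the constructs by co-immunoprecipitation from sheep cells with phosphatase inhibitors, or supply active Src, confirm phosphorylation and test whether binding returns.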